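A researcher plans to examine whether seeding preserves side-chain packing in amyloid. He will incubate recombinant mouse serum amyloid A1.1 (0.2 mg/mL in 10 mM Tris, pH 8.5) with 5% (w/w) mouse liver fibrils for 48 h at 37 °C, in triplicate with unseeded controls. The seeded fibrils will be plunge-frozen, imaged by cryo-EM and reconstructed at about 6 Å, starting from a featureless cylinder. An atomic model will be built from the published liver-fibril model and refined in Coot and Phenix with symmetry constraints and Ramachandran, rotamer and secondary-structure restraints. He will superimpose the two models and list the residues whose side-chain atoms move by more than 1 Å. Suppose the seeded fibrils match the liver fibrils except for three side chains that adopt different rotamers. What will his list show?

I'll start by following a serum amyloid A molecule. Over 48 hours it docks onto a seed, adopts the templated fold and, as supposed here, settles with three side chains in different rotamers. Could blotting and freezing erase that difference? The molecule spends seconds in a thin film, then vitrifies in roughly a millisecond or less. Exposed side chains may move, but those packed in the core are held by their neighbours, so I expect the difference to reach the microscope intact.

My larger concern is whether the map records it. A rotamer change shifts a few atoms by roughly one to several ångströms. At 6 Å, even the 4.7 Å spacing between stacked strands is unresolved, and side chains mostly merge into the backbone envelope. Assigning rotamers generally takes about 3 Å or better. A large aromatic swing might slightly alter the envelope, but would hardly specify a conformation.

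So what places the side chains in his model? They begin in the published liver conformations, and the map gives them almost no reason to leave. The three changed residues will probably keep their old rotamers. Meanwhile, rotamer restraints, clash removal, manual adjustments and backbone drift can easily move unchanged side chains by more than 1 Å. Those modelling shifts are as large as the signal he wants. Starting from a featureless cylinder protects the reconstruction from reference bias, but does nothing to make the atomic model independent.

I expect his list to miss the three real changes, except by chance. It will be nearly empty if refinement stays close to the starting model, or contain modelling artefacts if refinement is looser. Neither outcome tells him whether packing is preserved. At 6 Å he can compare overall fold and protofilament arrangement. For rotamers, he needs both maps at roughly 3 Å or better, with each proposed difference supported directly by side-chain density in independent half-maps.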